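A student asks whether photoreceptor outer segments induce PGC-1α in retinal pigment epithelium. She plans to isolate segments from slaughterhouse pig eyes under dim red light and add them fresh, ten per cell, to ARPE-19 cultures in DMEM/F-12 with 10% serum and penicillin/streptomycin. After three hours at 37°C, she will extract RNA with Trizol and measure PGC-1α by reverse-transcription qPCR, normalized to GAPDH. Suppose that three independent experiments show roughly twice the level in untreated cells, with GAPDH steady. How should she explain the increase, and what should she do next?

Let's start with what the cells do in those three hours. Pigment epithelial cells bind outer segments through αvβ5 integrin, activate focal adhesion kinase and begin engulfing them, helped by bridging proteins in serum. That leaves enough time for a rapidly regulated transcript such as PGC-1α to double, and steady GAPDH argues against a shifting denominator.

Could something else from the eyes be responsible? We might suspect soluble retinal factors or endotoxin, but the usual gradient isolation and washes dilute these heavily, and ten segments per cell is a modest dose. A trace contaminant would have to act against a background of 10% serum and outweigh the particles these cells are specialised to recognise. That is possible, but it is the less likely explanation.

We should also consider pig RNA, since Trizol extracts anything stuck to the cells. To double the signal, it would have to supply as much amplifiable PGC-1α message as the culture itself. Outer segments have no nuclei and essentially no protein-making machinery, so this requires both appreciable contamination with inner segments or cells and primers that recognise the pig sequence. We wouldn't expect that combination with a clean preparation, and running the segments alone through the assay checks it cheaply.

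So she can report that exposure to outer segments induces PGC-1α mRNA about twofold, plausibly preparing the cells for the lipid and oxidative load of digestion. Next, we would ask whether binding or ingestion supplies the signal. She can block or knock down αvβ5, inhibit focal adhesion kinase, and separately knock down MerTK or CD36 to reduce uptake, measuring bound and internalised segments alongside. Latex beads would test whether any particle will do, and the final wash would cover soluble carryover. A time course of PGC-1α protein and its mitochondrial and antioxidant targets would then show whether the increase has consequences.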